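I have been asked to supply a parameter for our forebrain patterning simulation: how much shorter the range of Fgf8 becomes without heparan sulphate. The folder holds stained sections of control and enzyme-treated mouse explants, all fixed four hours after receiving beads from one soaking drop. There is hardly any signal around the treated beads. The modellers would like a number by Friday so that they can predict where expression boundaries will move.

Whatever I send will be coded as a property of tissue, so I need to know that the sources stayed equal. Beads in stripped tissue can lose about half their signal within hours, and a gradient that ends up faint may have started above control. The simulation could move boundaries the wrong way.

Today I'll measure a thin band just inside each bead's edge on unsaturated images, subtract blank-bead background, and compare groups. If treated beads are dimmer, I must tell the modellers that this endpoint cannot separate source from tissue. Dividing by bead brightness is no validated fix, since the surrounding protein also reflects earlier output.

I would then request parallel explants fixed at one, two and four hours. At early times with matching beads, I'll measure 10 µm rings out to 200 µm, integrate the profiles, and choose exponential or power-law decay from the residuals. Those areas and slopes can go into the model, labelled steady state only if successive profiles agree. Evidence on timing is thin, so our own bead readings must set the window.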